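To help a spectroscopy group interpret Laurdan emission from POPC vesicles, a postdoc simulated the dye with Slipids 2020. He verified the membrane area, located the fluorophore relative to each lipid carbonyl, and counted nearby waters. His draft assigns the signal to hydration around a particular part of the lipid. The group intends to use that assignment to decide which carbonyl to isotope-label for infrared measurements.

The order for labeled lipid should wait until the carbonyl positions have been validated. In POPC, the sn-1 ester is expected to sit farther inside than sn-2. The 2020 parameters erase that distinction, so the two sites could look more alike than they are. A correct area offers no protection, and neither does the update's improved headgroup and glycerol order, which comes with around four times the sn-1 order error.

I would ask for dye-free trajectories with original and updated Slipids, run identically. From each, he should plot both ester density profiles and subtract the mean sn-1 distance from the midplane from the sn-2 distance. The answer should be positive and exceed its block-averaged error. He should also evaluate S = ⟨3cos²θ − 1⟩/2 hydrogen by hydrogen, taking θ between the C–H bond and the normal, and compare each chain with NMR. Partners on sn-1 C2 or C3 that disagree by more than 0.02 signal distorted geometry.

The original is the likely choice, at the price of less reliable glycerol contacts. The consequences for Laurdan have not been established. If rerunning the dye with both versions changes the assignment, the simulations alone should not settle the purchase.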